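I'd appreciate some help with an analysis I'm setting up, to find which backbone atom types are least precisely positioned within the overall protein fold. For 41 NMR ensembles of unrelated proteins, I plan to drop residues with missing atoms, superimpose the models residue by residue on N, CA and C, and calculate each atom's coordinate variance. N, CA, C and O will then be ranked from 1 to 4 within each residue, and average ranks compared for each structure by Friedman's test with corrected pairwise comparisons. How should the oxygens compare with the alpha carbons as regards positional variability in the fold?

Let's start with what superposition normally does for us. It was devised for whole molecules or domains, where many atoms define a common frame and no single atom has much influence on the fit. What remains afterwards can then be read as displacement within the fold. Here we are fitting just three atoms at a time, so we need to see whether that still holds.

If we draw N, CA and C, we have a nearly rigid triangle, fixed by two bond lengths and an angle that structure calculations restrain tightly. Fitting each residue separately lays those triangles almost exactly on top of one another, wherever they sat in the protein. A loop residue could wander several ångströms between models and still leave residuals of roughly hundredths of an ångström. We have removed the very variation we wanted to measure.

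Now we add the oxygen, which is outside the fit. It sits about 1.1 Å from the CA–C axis and swings around it as psi changes. A ten-degree change moves it roughly 0.2 Å, far more than the residuals of the fitted atoms. It will therefore rank highest almost automatically, and Friedman's test will faithfully confirm that built-in difference. Oxygens may well be more variable in the fold too, since peptide rocking gives them a longer lever arm, but we would get this result either way.

So we should expect O to average close to rank 4, far above CA, with the order of N, CA and C reflecting tiny differences in covalent geometry. That tells us about local psi variation and cannot answer the question about the fold. We should instead superimpose each ensemble once over its well-ordered core, or by domain where necessary, treating all four atom types alike or using a variance-weighted fit such as THESEUS. We can then calculate variances in that common frame, rank them as planned, and report the size of the O minus CA difference too.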